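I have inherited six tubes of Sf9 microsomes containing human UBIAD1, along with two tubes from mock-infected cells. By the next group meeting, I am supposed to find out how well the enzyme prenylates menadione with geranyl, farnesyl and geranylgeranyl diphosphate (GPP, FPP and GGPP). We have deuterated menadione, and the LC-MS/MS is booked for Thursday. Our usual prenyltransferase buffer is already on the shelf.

That buffer contains MgCl₂, as is customary for the UbiA family, and it could decide my answer for me. In these microsomes, added magnesium suppresses MK-4 formation from GGPP, which is highest with none added. Yet it stimulates MK-3 formation from FPP and MK-2 formation from GPP up to 30 mM. I would be tilting the ranking toward the shorter donors, so I need to choose magnesium for each one.

I will make fresh 100 mM Tris-HCl, pH 8.5, with 1 mM DTT and no divalent metal. Without DTT, I would see no activity. Each 1 mL reaction gets 100 nM deuterated menadione, 100 nM donor and 5 µg microsomal protein.

The essential step is to run every donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂. After three hours at 37 °C, I will stop with ethanol, add internal standard, extract with hexane and quantify.

For GGPP, I will calculate fractional loss as 1 − (rate with added Mg²⁺ / rate without), looking closely at 1 mM and below. A donor earns a supplement only if my data show a gain. My slides will compare donors in one shared buffer and at their own optima, with magnesium stated throughout.

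Mock microsomes and DTT-free tubes should give little product. If FPP activity climbs while GGPP activity falls, general enzyme damage is unlikely. I cannot claim metal independence without chelation and add-back, because microsomes carry residual magnesium.

If kinetics follow, I will bracket apparent Km values of roughly 30 nM for menadione and 175 nM for GGPP. The second is an extrapolation, so my series must extend well beyond it.

Labs disagree on these trends, and purified enzyme at high GGPP can be stimulated by magnesium and prefer neutral pH. If I change the preparation or greatly raise the donor concentration, I will recheck both magnesium and pH.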